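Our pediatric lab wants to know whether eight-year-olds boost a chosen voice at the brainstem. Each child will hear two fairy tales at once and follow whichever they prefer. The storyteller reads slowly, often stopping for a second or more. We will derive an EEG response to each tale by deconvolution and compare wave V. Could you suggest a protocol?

Assign each passage once as target and once as distractor, counterbalancing order, because tales can evoke unequal responses regardless of attention.

In normal-hearing adults hearing resynthesized audiobooks, half-second pauses evoke attention-dependent cortical responses that deconvolution spreads across zero lag, mimicking brainstem effects. Check for this in your children by averaging unmasked EEG around pauses of different lengths, and set a duration threshold accordingly. Zero the EEG during either tale's qualifying pauses, preserving timing, and derive both responses from it. Compare wave V only once the baselines agree at long negative lags.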